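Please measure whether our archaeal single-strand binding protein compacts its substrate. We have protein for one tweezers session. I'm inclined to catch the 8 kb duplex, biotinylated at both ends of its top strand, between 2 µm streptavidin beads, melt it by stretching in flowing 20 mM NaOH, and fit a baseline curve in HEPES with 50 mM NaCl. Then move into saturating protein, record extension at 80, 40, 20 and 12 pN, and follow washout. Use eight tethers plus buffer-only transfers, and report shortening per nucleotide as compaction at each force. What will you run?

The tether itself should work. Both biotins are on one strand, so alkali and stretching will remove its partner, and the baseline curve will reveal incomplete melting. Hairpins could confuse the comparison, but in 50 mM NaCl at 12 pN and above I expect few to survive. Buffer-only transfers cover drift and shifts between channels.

Could anything besides a change in that strand shorten the tether when protein arrives? If the partner were still attached, protein might link the two so that they shared the tension and each stretched less. Here the bottom strand has no anchor and is washed away before any protein is present. One strand bears the whole load both before and after binding, so the difference in extension measures what the protein does to it.

Saturation gives me a defined loading to compare across tethers, and the result will apply to that loading. High tension may suppress compaction, so a small change at 80 pN would be compatible with a larger one at 12 pN. Even 0.01 nm per nucleotide amounts to 80 nm, which should be readily measurable.

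I'll run it as proposed, with eight tethers, all four forces, washout and buffer-only transfers. I'll report compaction at each force as shortening per nucleotide against each tether's own baseline.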